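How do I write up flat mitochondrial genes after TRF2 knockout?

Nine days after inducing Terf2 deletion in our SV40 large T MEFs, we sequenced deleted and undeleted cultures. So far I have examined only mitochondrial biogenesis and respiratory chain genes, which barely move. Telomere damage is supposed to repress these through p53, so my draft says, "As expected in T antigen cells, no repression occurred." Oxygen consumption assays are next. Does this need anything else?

It needs a look at the p53 targets themselves, because they are probably up. Your sentence treats the cells as p53-null, yet large T only restrains the protein. Persistent signaling from many unprotected ends appears able to overcome enough of that restraint to induce targets and halt growth. I would work in this order.

1. Find out whether Trp53 is intact, from the line's records or by sequencing. If it is, nine days of uncapping is the kind of severe, sustained stress under which inhibition may fail.

2. Write down the expectation: a clear increase in Cdkn1a and the p53 program, and an increase of uncertain size in Mdm2.

3. Validate the cultures. Blot for TRF2 and its partner RAP1, both of which should fall. Seed a colony assay to reveal cells that escaped deletion, since these can take over a dish and mask changes. Quantify the target transcripts by qPCR relative to undeleted cells.

4. Sort your whole gene list from most induced to most repressed, and run enrichment for Hallmark p53 and a senescence signature. This is the decisive check for your draft. Require support from genes such as Mdm2 and Gdf15, because Cdkn1a can climb without p53.

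5. Rewrite accordingly. If the program is induced, say that mitochondrial transcripts were largely unchanged despite induction of p53 targets. Confirm that negative in nonimmortalized MEFs if you can, as large T might still weaken the response.

6. For oxygen consumption, report values divided by citrate synthase activity, a proxy for mitochondrial mass. These cells enlarge, so respiration per cell can rise simply because each contains more mitochondria.

The prediction rests on limited evidence and gives you a direction only. Showing that the induction actually depends on p53 would take a knockout comparison.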